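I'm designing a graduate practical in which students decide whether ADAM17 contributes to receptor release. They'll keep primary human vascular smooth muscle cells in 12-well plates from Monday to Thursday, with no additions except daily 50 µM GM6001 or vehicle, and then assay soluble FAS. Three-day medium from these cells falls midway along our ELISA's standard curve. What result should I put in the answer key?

Assay sensitivity would normally be the first concern, but a mid-curve signal leaves room to see a drop. Look instead at what the class must assume, which is that adding an inhibitor for several days is equivalent to taking its target away. Where that equivalence fails, careful work yields a confident underestimate of the target's role.

It fails for this receptor in these cells, and the explanation is unknown. Expect only a slight decrease, from which students will wrongly infer that ADAM17 hardly matters. Switching to BB-94 won't rescue the exercise.

The key should read: "Little inhibition, which does not exclude ADAM17." To let them reach a decision, prepare stable knockdowns beforehand with two lentiviral shRNAs and a non-targeting control. Budget six days for transduction, puromycin selection and recovery. Have students blot Monday and Thursday lysates and express soluble FAS per cell. If possible, also supply media from cultures overexpressing TIMP-1, TIMP-2 or TIMP-3. They should find clear decreases with both shRNAs and, among the TIMPs, with TIMP-3 alone.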